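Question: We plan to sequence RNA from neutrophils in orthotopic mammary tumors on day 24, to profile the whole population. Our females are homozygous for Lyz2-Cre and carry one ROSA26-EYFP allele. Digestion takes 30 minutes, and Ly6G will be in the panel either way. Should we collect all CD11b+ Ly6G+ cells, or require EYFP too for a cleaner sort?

Best answer: Most people would worry that Lyz2-Cre also marks macrophages, but your Ly6G gate handles that in both schemes.

I'd look instead at making a label the entry ticket for an entire population. Labels reach their targets unevenly, and whatever they miss drops silently out of the analysis. Soon after a heart attack in mice, a reporter for activated fibroblasts misses most of them, probably because it lags behind activation, although the cells that do glow are mostly genuine.

Your EYFP gate could likewise give a pure sample that omits most of the neutrophils you mean to describe.

Collect on surface markers. Lyz2-Cre labels roughly 60–80% of neutrophils in healthy blood or spleen, but can label only about 20% in mammary tumors, even with two Cre copies. Nobody knows why, and that minority may be unrepresentative. Labs differ on this, so run a day-24 pilot: gate neutrophils first, then score EYFP against a Cre-negative tumor-bearing mouse. Include blood and lung, where nearly complete alveolar macrophage labeling shows that the system works. Record EYFP during the real sort, but leave it out of the collection gate.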